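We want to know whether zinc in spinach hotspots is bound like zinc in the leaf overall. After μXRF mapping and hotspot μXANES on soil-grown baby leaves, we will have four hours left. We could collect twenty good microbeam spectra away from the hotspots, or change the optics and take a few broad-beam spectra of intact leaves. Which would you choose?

Ask whether your check could fail for the same reason as the measurement it checks. If so, agreement comes cheaply. Two surface markers can both make heme-starved red cell precursors seem mature, possibly because excess iron lowers both, while the cells' appearance says otherwise.

Your microbeam groups resemble those markers, since both need plentiful zinc. They would probably make binding look more uniform than it is.

Good spectra away from hotspots may still come from moderately enriched cells, and can match hotspots while a different ligand dominates the bulk. Choose the broad beam, which includes the dilute pool. Use matched leaves, and fit bulk and hotspot spectra with the same standards. Keep the calibration consistent across the optics change, because the zinc histidine edge lies only about 1 eV below that of zinc malate.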